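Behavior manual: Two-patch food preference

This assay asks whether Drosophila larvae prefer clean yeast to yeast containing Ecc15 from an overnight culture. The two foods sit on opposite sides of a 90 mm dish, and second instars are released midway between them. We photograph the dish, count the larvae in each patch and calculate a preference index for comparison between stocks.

A quick count on plain agar would misreport responsive larvae as having no preference.

1. Use LB agar throughout the dish. Stationary-phase Ecc15 apparently turns aversive only after resuming metabolism, which yeast alone does not adequately support.
2. Leave both foods in place for 30 minutes before releasing larvae, so the bacteria can draw on the medium.
3. Photograph at 20 and 120 minutes, because larvae enter contaminated food before rejecting it.
4. Repeat any even split obtained on plain agar or agarose this way, since the repellent may have been missing.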